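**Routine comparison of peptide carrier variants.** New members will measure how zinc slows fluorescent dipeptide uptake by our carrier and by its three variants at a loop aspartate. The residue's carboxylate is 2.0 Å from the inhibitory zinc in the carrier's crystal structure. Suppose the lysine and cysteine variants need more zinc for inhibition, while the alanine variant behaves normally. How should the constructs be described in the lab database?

This pattern is deceptive when contact is merely predicted: in dopamine transporter cell assays, lysine and cysteine reduce zinc potency at a probable nonligand. Experience differs between labs, so one checks the experimental distance. Ours is 2.0 Å, which already shows coordination, so follow the ordinary routine.

1. Measure surface expression and basal uptake, because a variant must reach the membrane and work to give a useful curve.
2. Preincubate for 5 minutes with 0–10 mM zinc chloride. Include wild type and a known-ligand mutant to show intact and disrupted responses.
3. Remove the nonspecific signal and scale to the zinc-free wells, so that variants with different activities can be compared.
4. Fit one or two components, because background inhibition otherwise distorts the high-affinity estimate.
5. Record IC50 and maximal inhibition in separate fields, since they describe different properties. Neither is a binding constant.
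6. Keep the alanine variant with the others, because some sites retain zinc with one ligand missing. Enter all three as substitutions of a zinc ligand, with their fitted values.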